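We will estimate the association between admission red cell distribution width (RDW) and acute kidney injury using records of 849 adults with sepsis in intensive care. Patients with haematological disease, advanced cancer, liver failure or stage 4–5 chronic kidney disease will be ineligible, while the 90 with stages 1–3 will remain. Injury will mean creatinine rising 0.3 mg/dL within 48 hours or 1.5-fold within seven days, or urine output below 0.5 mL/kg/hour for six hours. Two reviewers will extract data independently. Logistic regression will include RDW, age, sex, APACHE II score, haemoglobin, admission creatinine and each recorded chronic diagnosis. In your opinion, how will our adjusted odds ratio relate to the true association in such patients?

Let's draw RDW on the left, acute kidney injury on the right, and chronic kidney disease above them with an arrow to each. Kidney disease can raise RDW through anaemia and inflammation, and it makes further injury more likely, so if we ignored it we could manufacture an association.

Now let's see how much of that path remains open. We have excluded stages 4 and 5, where those effects are strongest. The remaining 90 patients are about 11% of our cohort, and their kidney disease enters the model as a recorded chronic diagnosis. We also adjust for admission creatinine and haemoglobin, which capture some of its severity and its effect on red cells. To create a sizeable false association, the leftover differences, including undiagnosed disease, would have to be strongly tied to both RDW and injury among patients alike on all those measures. That is unlikely with mostly mild disease, so we have good reason to keep these patients.

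Next we can draw a timeline. Some septic patients arrive with injury already developing, so admission creatinine is an imperfect baseline and we may miss those whose level has peaked. The urine criterion and seven-day window catch continuing deterioration, however, and the missed cases would need to be numerous and concentrated at one end of the RDW range to overturn the result. This mainly limits any claim that high RDW came before the injury began.

We should therefore expect our adjusted odds ratio to be a reasonable estimate of the true adjusted association in patients meeting these criteria, within sampling error, with no material inflation from including stages 1–3. Refitting without those 90 patients will probably move it very little. We should report it per unit of RDW as an association, remembering that with such a common outcome the odds ratio will lie further from one than the risk ratio.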